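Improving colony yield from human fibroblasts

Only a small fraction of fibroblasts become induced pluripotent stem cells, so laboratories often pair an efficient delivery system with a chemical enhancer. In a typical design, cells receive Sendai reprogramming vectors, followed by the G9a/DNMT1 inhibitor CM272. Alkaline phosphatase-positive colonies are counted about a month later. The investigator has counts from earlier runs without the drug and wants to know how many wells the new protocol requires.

This combination may yield no colonies, however many wells are plated. Sendai supplies the reprogramming factors only while its RNA keeps replicating. CM272 induces type I interferon response genes, which probably shut that replication down. The drug helps the factors bind chromatin, but it cannot reprogram a cell that lacks them.

Either omit the drug or change the vector. If Sendai is required, divide the colonies needed by the usual untreated yield per well to obtain the well count. If CM272 is wanted, give it after episomal plasmid transfection or, where integration is acceptable, immediately before doxycycline induction of a lentiviral system. Start at 200 nM for 48 hours. With these vectors, expect roughly three times the untreated yield.

Evidence for the Sendai failure is limited, and the interferon explanation is unproven. To check locally, measure OAS1, MX1 and MX2 after treatment. If they rise, confine the combination to a pilot of three wells per arm, following vector RNA and viability for a week. Pretreatment with washout is untested and should not be assumed safe.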